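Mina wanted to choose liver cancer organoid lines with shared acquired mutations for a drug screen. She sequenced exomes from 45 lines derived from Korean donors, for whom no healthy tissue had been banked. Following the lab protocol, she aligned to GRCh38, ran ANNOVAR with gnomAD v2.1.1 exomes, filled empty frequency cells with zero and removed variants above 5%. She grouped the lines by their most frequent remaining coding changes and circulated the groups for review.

These groups may reflect the donors' inherited variation. A large database estimates common frequencies precisely only for alleles it contains. This release, lifted over to GRCh38, lacks some very common ones, and entering zero declares them rare. Sorting by recurrence then brings them to the top.

Mina should repeat the analysis as follows. The first step matters most.

1. Normalize the original calls and annotate them with current East Asian gnomAD frequencies. Preserve empty cells as missing. She should plan for the newer exomes to remove tens of percent more variants.
2. Remove anything over 5% in at least one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. The additional sources will probably contribute several percent more. The Korean panel alone could miss much of the total.
3. Apply both exome releases to identical calls and report 100 × (new removed − old removed) / old removed. Break the gain down by variant type and by whether the old entry was absent or under the cutoff. The expected size has thin support and may differ with organoids, ancestry, build or quality filters.
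4. Look up highly recurrent survivors and every variant defining a group in a further Korean resource.
5. Audit the removals. Inspect quality flags and allele numbers, especially where only gnomAD exomes call a variant common, since it may be an artifact. If Korean normal exomes are obtainable, process them identically and compare classifications. Discarded variants that are uncommon in those normals deserve another look if missing a real mutation would harm the screen.
6. Audit the candidates. For each, divide the number of carriers with a variant allele fraction of 40–60% by the total number of carriers, and flag values above one half as possibly germline. Many may be flagged. In pure organoids, clonal somatic mutations can also fall in that range, so the flag alone should not exclude them.

She can then regroup the lines, describing the mutations as putatively somatic because confirmation needs each donor's normal tissue.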